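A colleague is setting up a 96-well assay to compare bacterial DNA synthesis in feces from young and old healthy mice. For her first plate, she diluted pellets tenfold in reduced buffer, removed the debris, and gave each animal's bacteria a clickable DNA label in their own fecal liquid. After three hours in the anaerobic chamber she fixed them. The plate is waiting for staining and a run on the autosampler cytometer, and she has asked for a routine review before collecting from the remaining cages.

The anaerobic handling and timing are sound, but the incubation medium should change before more samples are used. Mouse fecal supernatant at this dilution produces essentially no EdU labeling, whether it sits in a tube or a well. It probably fails to support replication, although the cause is unproven. Both age groups would likely read at background, which could be mistaken for evidence that age has no effect. Extra buffer or longer acquisition is unlikely to change that.

She should repeat the plate with fresh feces and half broth, excluding oxygen until the cells are fixed.

1. Suspend the feces 1:10 in PBS containing 1 mg/mL L-cysteine.
2. Spin out debris for one minute at 700 × g, then harvest cells for three minutes at 6,000 × g, retaining the supernatant.
3. Fill the wells with equal parts supernatant and autoclaved, reduced brain heart infusion containing hemin. This keeps fecal components while allowing labeling comparable to broth.
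4. Wash and resuspend the cells in reduced PBS, and inoculate at 1:10.
5. Add EdU to 20 µM and leave for three hours at 37°C. A shorter pulse weakens the signal, and extra EdU offers little.
6. Fix with ethanol at 40%, click with 5 µM far-red azide, wash and apply SYBR Green.

Each mouse also needs a clicked well without EdU and a well labeled in pure broth. Her readout is the far-red share of SYBR-positive cells, minus that share without EdU. If broth wells alone respond, the chemistry works and the medium is suspect.

Support for this ratio is narrow, and it may not hold for old animals. She can check both ages at 0, 25, 50, 75 and 100% broth, then use throughout the smallest proportion that approaches pure broth in both.

Finally, her claim must match the assay. An age difference would concern replication potential under these conditions, rather than growth in the intestine. It could also reflect different proportions of taxa that grow without incorporating EdU.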